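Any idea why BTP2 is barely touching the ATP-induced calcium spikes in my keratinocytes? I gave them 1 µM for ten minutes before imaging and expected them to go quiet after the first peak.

My first bet is too little exposure. BTP2 acts slowly, and ten minutes at 1 µM can leave enough entry to sustain spiking. Try 10 µM for 30 minutes, or 1 µM overnight, using a fresh aliquot and keeping it in the ATP solution too.

The spikes may also need little influx. ATP releases stored calcium through P2Y receptors, and keratinocytes can recycle it for several spikes. In that case, record for 20 minutes and score the late ones. Less likely, ATP is opening P2X channels, particularly at high doses, which you can avoid by using 10 µM UTP.

The quickest test is to compare vehicle, the longer BTP2 treatment and calcium-free buffer with 0.5 mM EGTA, applied just before ATP so the stores stay full. If spikes persist without calcium, they're store-driven and BTP2 won't silence them. If they need calcium but survive BTP2, try 10 µM GSK-7975A or 5 µM gadolinium in phosphate-free, bicarbonate-free buffer. Thapsigargin add-back will tell you whether your BTP2 stock works.

Check your imaging buffer too, because moving keratinocytes from low-calcium medium into 1 to 2 mM calcium can trigger signals by itself.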